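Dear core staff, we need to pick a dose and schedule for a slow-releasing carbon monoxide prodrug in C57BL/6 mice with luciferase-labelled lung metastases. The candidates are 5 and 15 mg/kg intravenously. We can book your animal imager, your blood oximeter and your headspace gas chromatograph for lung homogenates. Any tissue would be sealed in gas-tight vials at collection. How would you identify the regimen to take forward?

Most people would worry about gas escaping in storage, but sealing at collection takes care of that.

My concern is that one of your options measures a whole pool when treatment touches only a sliver of it. The untouched bulk then sets the reading, and an important change looks like nothing. Biochemists meet this with the enzyme Akt, which alters the few protein complexes that it binds, while a sample of all those complexes appears unchanged.

Lung already holds about 8–9 pmol/mg of CO and varies between mice by 1–2. That probably hides a small, passing addition, so demanding a rise could cost you a useful dose or push you needlessly high. Blood carboxyhemoglobin also predicts efficacy poorly.

Please book the imager, and let response and tolerability decide. After checking tolerability in healthy mice, run a two- to four-week pilot with about six tumor-bearing mice per group, pairing each regimen with its CO-depleted product. Compare schedules concurrently at equal weekly totals, such as three 5 mg/kg injections against one of 15 mg/kg. Image weekly and compare the slopes of log signal, allowing for repeated measurements of each mouse. Advance the lowest tolerated regimen that convincingly and usefully slows growth, even if its lung CO matches the controls.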